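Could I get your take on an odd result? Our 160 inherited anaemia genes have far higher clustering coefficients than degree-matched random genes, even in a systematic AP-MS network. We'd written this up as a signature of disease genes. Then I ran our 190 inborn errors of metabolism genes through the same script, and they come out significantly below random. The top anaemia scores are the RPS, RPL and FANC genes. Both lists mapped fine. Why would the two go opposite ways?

The likeliest explanation is that clustering is measuring what the genes do, especially membership of large, stable complexes. RPS and RPL proteins sit in the ribosome, and many FANC proteins in the Fanconi core complex. AP-MS recovers complexes as near-cliques, so their members score highly whether or not they cause disease. Metabolic enzymes often work alone or as homo-oligomers, linked by metabolites that AP-MS cannot see. Neither degree matching nor systematic screening controls for this, so both results can be real without being a signature of disease.

I would check it in this order:

1. Remove the RPS, RPL and FANC genes and rerun with a fresh matched null. If the excess disappears, those groups explain it. Then try one representative per complex, since dozens of ribosomal subunits are hardly independent observations.

2. Compare disease genes with other subunits of the same complexes, and the metabolic genes with enzymes that have no known disease link. Similar scores would suggest that protein class accounts for both directions.

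3. Rebuild each null from non-disease genes with the same functional composition. Use a few dozen broad GO process terms, excluding electronic and interaction-derived annotations. Genes carry several terms, so sampling term by term fails. Instead, start from a degree-matched set and swap genes within degree bins, keeping swaps that reduce the summed squared difference in term counts until it plateaus. Repeat for 1,000 sets, checking that they aren't near-identical. Broad terms can miss individual complexes, so also match on complex membership and size from CORUM or Complex Portal. Include abundance and bait status if you can, because edges between two proteins seen only as prey go unobserved in a bait-to-prey network.

4. Check how the script treats genes with fewer than two partners. Their coefficient is undefined, and is best excluded from both the lists and the random draws. Exact degree matching cancels this out, but coarse bins could exaggerate the metabolic deficit.

As a further test, split the lists by protein type. Anaemia enzymes such as G6PD and PKLR should resemble the metabolic set, while any respiratory chain subunits in the metabolic list should score high.

I would drop the general disease signature claim now and report both nulls. If an excess survives these controls, report it as specific to anaemia. Otherwise, you can say that inherited anaemia genes concentrate in a few molecular machines, with the metabolic set as an informative contrast.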